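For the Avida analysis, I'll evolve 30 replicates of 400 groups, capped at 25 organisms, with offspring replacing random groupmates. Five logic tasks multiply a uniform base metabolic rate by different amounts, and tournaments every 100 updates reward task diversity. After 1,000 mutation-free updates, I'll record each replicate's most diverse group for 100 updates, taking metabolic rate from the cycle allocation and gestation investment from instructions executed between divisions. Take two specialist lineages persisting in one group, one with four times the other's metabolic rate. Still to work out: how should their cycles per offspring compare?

I'll start from what persistence requires. Offspring replace random groupmates, so both lineages face the same risk of being overwritten, and neither gains from being rare. To persist together, they need nearly equal birth rates. Birth rate is roughly cycles received per update divided by cycles needed per offspring, so a lineage receiving four times the cycles should spend about four times as many on each offspring.

If that prediction failed while the measurements looked fine, I would suspect that the tournaments were propping up a losing lineage. They keep copying groups that happen to retain both specialists, and I then pick the most diverse group, so coexistence need not mean exact equality. How big a gap could that hide? Assuming the usual 30 or so cycles per organism per update and gestations of a few hundred cycles, I get roughly ten generations between tournaments. A 10% disadvantage could survive that with help from group selection. With equal cycles per offspring, though, the faster lineage would reproduce four times as quickly and sweep a group of 25 within a few of the slower lineage's generations. The mutation-free period imposes ten such rounds without any mutational resupply, so a gap that large is very unlikely to remain.

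I also wonder whether counting instructions could miss the delay. With standard costs of one cycle per instruction, time spent in loops or extra computation is counted along with copying. Only specially assigned instruction costs would separate the two measures, and none are described.

So I expect the lineage with four times the metabolic rate to use about four times as many cycles per offspring, for example 800 against 200, with modest departures allowed by drift and group selection. Their gestation times measured in updates should be about equal.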